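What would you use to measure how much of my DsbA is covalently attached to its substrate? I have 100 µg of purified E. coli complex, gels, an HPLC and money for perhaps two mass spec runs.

I would use nonreducing SDS-PAGE with Coomassie densitometry, after an acid quench. NEM alone may miss the buried resolving cysteine, Cys33, which could then break the linkage in SDS. It takes about 15 µg.

1. Precipitate three 5 µg aliquots with cold 10% TCA, using deoxycholate as a carrier, and wash with cold acetone.
2. Dissolve in 2% SDS, 100 mM phosphate, pH 6.8, with 20 mM fresh NEM, and leave for 30 minutes at room temperature.
3. Split each in half, and heat one half with 100 mM DTT. Load equal amounts, leaving empty lanes between treatments because DTT diffuses.
4. Measure the free DsbA band near 21 kDa. The attached fraction is one minus the ratio of its nonreduced to reduced intensity. Comparing DsbA with itself avoids differences in staining between proteins. Include a dilution series of reduced sample to check linearity.

If your DsbA retains Cys33, report the result as a lower bound, alongside the partners' molar ratio from the reduced lanes. If linkage is far below what that ratio suggests, compare a C33A complex, although this mutation can also stabilize a transient bond.

Use reversed-phase HPLC if the substrate comigrates with DsbA or is a peptide too small to shift it. Inject about 10 µg of acidified complex onto a wide-pore C4 column with an acetonitrile gradient in 0.1% TFA, and compare free DsbA peak areas at 214 nm with and without prior reduction.

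Spend one mass spec run on the intact, acidified complex to confirm a 1:1 adduct, and keep the other in reserve. Ion intensities will not give a reliable percentage because the species ionize differently.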